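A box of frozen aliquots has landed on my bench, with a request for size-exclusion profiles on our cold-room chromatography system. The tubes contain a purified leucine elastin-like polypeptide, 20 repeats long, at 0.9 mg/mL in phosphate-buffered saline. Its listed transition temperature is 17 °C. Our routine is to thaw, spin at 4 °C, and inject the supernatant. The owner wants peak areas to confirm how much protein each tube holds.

What catches my eye is a 20-repeat leucine chain stored at over twice the rough 0.4 mg/mL threshold for trouble. Such stocks can contain micron-sized aggregates as soon as they thaw. A long ELP would normally dissolve in the cold room, but this one may remain assembled well below 17 °C. My spin would remove those particles, and a tidy peak would understate the tube's contents.

So I will thaw on ice and keep the tubes off the bench, which is above their transition temperature. Before spinning, I will bath sonicate them for half an hour, topping up the ice as it melts. I won't count on dilution alone to dissolve existing precipitate.

The remedy rests on practical experience, and other groups' results vary, so one aliquot goes first. I will examine it unspun by dynamic light scattering at 5 °C in a prechilled cuvette. Sizes under about 10 nm mean I can spin and inject. Hundreds of nanometers mean adding cold buffer, recording the dilution, and sonicating again.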